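## Isoform counts can stop at a ceiling

In an automated salmon genome annotation, transcript counts stop at ten per gene. Reading these counts as exact makes ten look like a biological limit, and carries that assumption into any mean or comparison that includes genes listed with ten. Check your annotation for a ceiling, and read any count at that ceiling as "this many or more".

One possible cause is a technical cap on the transcripts kept. Limited transcript evidence or strict quality filtering could also make the counts run out. Either way, annotated counts do not establish how many isoforms a gene produces.

If a cap exists, it lowers a group's mean by p × e, where p is the fraction of genes at the cap and e is their average number of omitted isoforms. For illustration, p = 0.1 and e = 4 hide 0.4 isoforms per gene. The annotation gives you p but not e.

## How far it holds

The ceiling of ten applies to Ensembl's Atlantic salmon Ssal_v3.1 annotation, release 112. Check other species and releases before relying on their counts. Where the tail thins smoothly to a few isolated high values, keep all genes and analyse the counts as usual.

## Check the tail

Anyone plotting or comparing isoform counts should first tabulate distinct transcripts per gene in the complete, unfiltered GTF file. If counts stop abruptly or pile up at the maximum, look for a limit in the pipeline documentation, or see whether those genes have more transcripts in an independent annotation such as RefSeq.

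## Compare gene sets

Use a background of genes that passed the same filters and could have been significant. Differential transcript usage requires at least two isoforms, whereas differential gene expression does not, so eligibility alone can make one set look richer in isoforms.

Excluding ceiling genes from every group, including the background, is workable but has not been shown to reduce bias. It lowers the means, which then describe only genes below the ceiling. Keep these genes in the expression analyses themselves.

When you find a ceiling, the first comparison to try is a permutation Wilcoxon test stratified by expression, with ceiling genes tied in the top category. Repeat it without them to see whether the conclusion depends on those genes.

By default, keep ceiling genes in your plots, label the last bin "this many or more", and report the fraction of each gene set that falls in it.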